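When can you trust a marker to vouch for its source? Some of our users trap single plasma cells in tiny open particles that capture the antibody each cell secretes. During loading, stray antibody drifts through the shared liquid and sticks to other particles, so cells that secrete none look productive.

Others identify T cells by the surface protein CD3. Natural killer cells cultured with activated T cells acquire CD3 on contact, and are then wrongly excluded from the count. In both cases, the molecule remains detectable after parting from the thing it is meant to indicate.

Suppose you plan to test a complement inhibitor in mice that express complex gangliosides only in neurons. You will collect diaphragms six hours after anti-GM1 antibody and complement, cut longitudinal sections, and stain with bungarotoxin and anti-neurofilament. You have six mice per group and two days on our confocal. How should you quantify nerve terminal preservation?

You will be judging a structure by one of its ingredients, after allowing time for it to come apart. Any ingredient that survives will go on advertising the original. Here neurofilament corresponds to the antibody or CD3, and the intact terminal to their true source. At six hours in this model, neurofilament can break into pieces that still stain. Intensity measurements and counts of positive endplates then flatter the injured group, and a useful inhibitor can look worthless.

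Unlike those wandering molecules, the pieces stay put, so there is no transfer to block. We recommend scoring their shape. Fix your criteria on pilot injured and uninjured tissue, then choose at least 100 endplates per mouse using bungarotoxin alone. Working blind through the z-stacks, classify each terminal as normal (continuous branches), fragmented or absent. Report all three, and make the percentage normal per mouse your primary outcome, counting fragmented terminals as injured however bright they are.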